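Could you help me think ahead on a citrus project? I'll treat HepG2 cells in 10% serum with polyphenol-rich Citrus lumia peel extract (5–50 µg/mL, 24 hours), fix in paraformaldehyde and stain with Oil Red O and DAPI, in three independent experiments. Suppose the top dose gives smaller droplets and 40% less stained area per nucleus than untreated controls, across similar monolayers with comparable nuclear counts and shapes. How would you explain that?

Stained area per nucleus compares neutral lipid fairly only if the treated and control wells are otherwise alike. Toxicity is one possible difference, since a concentrated extract can injure or detach cells. To explain a 40% fall, however, injury would have to be widespread, and that should show as thinner monolayers, fewer nuclei, or condensed and fragmented ones. None is seen. Subtle stress remains possible, but stressed liver cells often accumulate droplets, so damage is a poor explanation here.

A second difference is the solvent, which untreated controls lack. At a typical final concentration of around 0.1% DMSO or ethanol, an effect approaching 40% is unlikely. Matching the solvent across wells settles the point, which would become serious mainly at concentrations nearer 1%. Serum supplies the same lipid to both groups, and the extract is largely washed away before staining, leaving little opportunity to interfere with the dye.

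The imaging threshold is an error that does not entirely cancel. Identical settings miss more small, faint droplets than large ones, so shrinkage can exaggerate the loss of area. That affects the size of the result, but it requires the droplets to have changed in the first place. Projected area is also not mass, so the figure should not be reported as 40% less triglyceride.

The best explanation is that the extract really reduces neutral lipid storage in HepG2 cells, without overt cell loss. Since no fatty acid load was added, this is a reduction in basal stores. Reduced lipogenesis or increased fatty acid oxidation, perhaps through AMPK and SREBP-1c, would be plausible for citrus polyphenols, although staining cannot distinguish these from altered uptake, lipolysis or export. A graded response from 5 to 50 µg/mL would strengthen the reading, and a cellular triglyceride assay would establish its magnitude.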